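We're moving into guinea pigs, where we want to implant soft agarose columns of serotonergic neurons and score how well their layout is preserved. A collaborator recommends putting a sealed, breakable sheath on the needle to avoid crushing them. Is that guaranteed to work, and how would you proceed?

No. In rat brain, bare needles occasionally compress agarose-encased dopaminergic grafts, while sheathed ones show no visible compaction, according to scant histology without a matched comparison. Assume compression is possible in guinea pigs too.

Descend sheathed, hold the needle at depth, lift the sheath to break its seal, and retract both over a fixed plunger. Examine your first grafts immediately, expecting distinct cell body and axon zones. If they are compacted, image spares before loading and after release into medium, and correct your handling if that deforms them. Otherwise, continue sheathed throughout the series.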